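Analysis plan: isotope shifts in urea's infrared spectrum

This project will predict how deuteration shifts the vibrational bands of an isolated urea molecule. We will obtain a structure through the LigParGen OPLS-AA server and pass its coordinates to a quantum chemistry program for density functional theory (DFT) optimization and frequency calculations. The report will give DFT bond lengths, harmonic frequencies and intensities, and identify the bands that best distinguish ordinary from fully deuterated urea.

The origin of urea parameters matters when they supply the forces in a crystal or solution simulation. In that role, LigParGen's set behaves as a different force field from tabulated OPLS-AA. It overestimates solution density and can destroy the ambient crystal's order, although the evidence for that collapse is slight and purely visual. Such work calls for replacing the parameters and testing both phases.

Here, only coordinates leave the server. DFT supplies every force and energy, so LigParGen's charges, Lennard-Jones parameters and angle terms never enter a reported quantity. The ordinary procedure applies.

1. We will export the coordinates, confirm that the molecule is complete, and specify a neutral singlet.
2. We will select one functional and basis set suited to vibrational calculations and use them throughout, with a fine integration grid and tight convergence criteria.
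3. We will optimize without symmetry constraints. As in any conformer search, we will also try starts with the hydrogens slightly displaced, because an exactly planar input can remain at a saddle point.
4. We will calculate harmonic frequencies for each distinct result. If an imaginary frequency appears, we will displace the structure along that mode and optimize again. The lowest-energy true minimum will be retained.
5. We will repeat the vibrational analysis with deuterium masses. The geometry and force constants can be reused, since isotopic substitution leaves the electronic energy surface unchanged in this treatment.
6. We will match modes by their atomic motions, tabulate shifts and intensities, and select strong, well-separated bands. Any frequency scaling factor will be stated.

Simulating crystal packing, solution density or diffusion would test a classical model that this project never uses, and could not alter the predicted spectrum. We will keep the LigParGen starting geometry and proceed directly to the DFT optimization.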